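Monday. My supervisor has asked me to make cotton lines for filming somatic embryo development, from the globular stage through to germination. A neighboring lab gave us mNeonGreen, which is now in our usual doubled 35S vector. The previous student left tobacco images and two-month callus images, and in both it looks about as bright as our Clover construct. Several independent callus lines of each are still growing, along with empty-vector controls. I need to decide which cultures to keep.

The easy thing would be to keep the brightest mNeonGreen calli and throw out the Clover. But I'll be filming embryos, and a tie in callus doesn't tell me about those. G3GFP also looks excellent in cotton callus, then washes out during embryogenesis while Clover and sfGFP stay bright. I don't know which way mNeonGreen goes, and with the mechanism unknown I can't predict it.

So Clover stays as my reference, and I'll regenerate both sets together. The vector and promoter already match. I'll lock the green-channel settings and image several lines each as callus, as embryos paired by stage, and as young organs. For each stage I'll calculate (mNeonGreen − empty vector)/(Clover − empty vector).

If that value holds and both remain bright, I can use either. If it slides across lines once embryos form, I'll suspect mNeonGreen and film Clover. One dim line could just reflect its insertion site. Doubled 35S can be strong in four-month embryos, so I'll question the promoter or tissue only if Clover fades too.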